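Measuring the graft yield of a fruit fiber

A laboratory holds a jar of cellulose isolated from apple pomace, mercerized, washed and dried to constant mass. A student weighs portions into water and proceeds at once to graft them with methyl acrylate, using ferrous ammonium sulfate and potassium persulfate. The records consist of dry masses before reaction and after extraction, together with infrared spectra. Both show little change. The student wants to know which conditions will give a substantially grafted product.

Data like these arise when reagents reach few of the sites from which polymer could grow. Drying probably closes the pores of mercerized cellulose, and brief wetting does not restore access. It is natural to suspect that oxygen or excess iron has consumed the radicals, but removing either does nothing to open the fiber. Reswelling can raise grafting from a few percent to 80% or more, so the first step below matters most.

1. Stir 0.5 g of dry fiber gently in 100 mL of water at room temperature for 24 hours.
2. Leave it in that water and fit the flask with a condenser in a fume hood. No inert gas is needed.
3. At 40 °C, add the iron salt and persulfate in equal molar amounts and stir for 10–15 minutes. A few millimolar is a starting guess, to be adjusted by trial.
4. Introduce distilled methyl acrylate slowly to 0.24 mol/L, and maintain 55–65 °C for two hours.
5. Wash with water, remove homopolymer by Soxhlet extraction in acetone for 72 hours, and dry. A second extraction should remove no further mass.
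6. Calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass.
7. Confirm that the ester band near 1735 cm⁻¹ is stronger than in the mercerized starting material, whose hemicellulose may also absorb there.

These conditions rest on limited evidence from one kind of fiber. For apple cellulose, therefore, run replicate portions with and without soaking, and prolong the soak until the yield stops rising. If grafting remains poor, examine temperature, persulfate dose and reaction time before resorting to nitrogen. Hold the liquid-to-fiber ratio steady, and do not expect less iron to help, since cutting it can lower the yield. Tolerance of air may not carry over to open beakers or other initiators.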